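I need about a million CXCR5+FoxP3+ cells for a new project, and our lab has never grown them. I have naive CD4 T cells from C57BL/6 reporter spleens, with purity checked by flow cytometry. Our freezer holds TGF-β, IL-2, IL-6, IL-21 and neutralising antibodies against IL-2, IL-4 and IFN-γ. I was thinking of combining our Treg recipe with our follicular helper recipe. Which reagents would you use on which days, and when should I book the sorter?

You need just three of those reagents, all at seeding: TGF-β, anti-IFN-γ and anti-IL-4. Start at 5 ng/mL, 10 µg/mL and 10 µg/mL respectively, then titrate. Put 4×10⁴ cells in 200 µL complete RPMI into each flat-bottom well of a 96-well plate coated with 2 µg/mL each of anti-CD3 and anti-CD28. Book the sorter for day 3.5, and do not replate.

Combining your recipes would work against you, because TGF-β already switches on both markers and the cultures make a suitable amount of IL-2 themselves. Extra IL-2 represses CXCR5, neutralising it costs FoxP3, and IL-6 plus IL-21 removes nearly all FoxP3 by harvest. Timing matters too, as supplying TGF-β a day late gives almost no CXCR5.

Around 40% or more should be double-positive, although that figure rests on one laboratory's experience. Run a small plate first, with controls lacking TGF-β, containing extra IL-2, and containing IL-6 plus IL-21. Confirm FoxP3 intracellularly. Then reach your million by multiplying wells, since crowding probably changes IL-2 levels.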